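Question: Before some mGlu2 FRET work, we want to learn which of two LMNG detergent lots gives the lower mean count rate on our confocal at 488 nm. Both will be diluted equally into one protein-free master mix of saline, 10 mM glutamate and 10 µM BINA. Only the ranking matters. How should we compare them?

Best answer: Your reading pools light from several ingredients, which invites crediting one with another's emission. That happens when protein fluorescence assigned to tryptophan includes light probably from ionized tyrosine.

BINA does add background at 488 nm, probably fluorescence. This matters when picking out single molecules, so AF488 burst samples get 1 µM, sufficient for full reorientation with saturating glutamate, instead of the 10 µM used with green excitation.

You have no bursts to lose, though, and the shared mix puts equal BINA in both samples. A common offset cannot reverse a ranking. Use the mix as it is, alternate replicate readings at fixed power and focus, and take the lot with the lower mean.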